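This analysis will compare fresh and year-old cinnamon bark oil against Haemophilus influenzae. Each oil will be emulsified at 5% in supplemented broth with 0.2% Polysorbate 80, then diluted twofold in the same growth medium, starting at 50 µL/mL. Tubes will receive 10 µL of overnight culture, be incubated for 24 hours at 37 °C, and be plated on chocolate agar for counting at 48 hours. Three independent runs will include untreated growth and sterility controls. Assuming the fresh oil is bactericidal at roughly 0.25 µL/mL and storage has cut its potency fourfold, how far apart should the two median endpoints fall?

The controls include no tube with Polysorbate 80 alone, which would matter if the emulsifier were itself killing the bacteria. At 0.2% or less, this mild nonionic surfactant is unlikely to do so, and both oils receive the same amount at each dilution. Survival in the tubes just below each endpoint will also confirm that the medium supports the organism, so the difference can be assigned to the oils.

The endpoint in each run will be the lowest concentration that reduces the starting viable count by at least 99.9%. The relevant part of the series is 3.13, 1.56, 0.78, 0.39 and 0.20 µL/mL, so at least nine tubes are needed. Fresh oil, with a threshold near 0.25 µL/mL, should first meet the criterion at 0.39 µL/mL. Stored oil, with a threshold near 1 µL/mL, should first meet it at 1.56 µL/mL.

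Individual runs may shift by one tube, but provided the growth and sterility controls behave, the medians should fall two dilution steps apart, a fourfold difference.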